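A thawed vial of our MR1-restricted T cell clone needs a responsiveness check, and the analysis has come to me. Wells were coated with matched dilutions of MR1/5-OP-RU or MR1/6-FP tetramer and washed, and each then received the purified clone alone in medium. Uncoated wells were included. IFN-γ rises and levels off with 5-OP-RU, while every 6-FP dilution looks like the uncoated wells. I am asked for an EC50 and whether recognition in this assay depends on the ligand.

Can I take that flat control at face value? I would hesitate if soluble tetramer had been given to monocyte-derived dendritic cells. In that arrangement, high concentrations of MR1/6-FP can activate a clone that ignores the same reagent on plastic, so the control has to be checked at every dose with those cells present.

Here the tetramer was immobilized and the clone was alone. There were no dendritic cells to take up the reagent, and the assay tests direct recognition. The control was also measured at each dilution in the very format I am reporting on. The ordinary reading holds, and I need no extra wells.

I will use the uncoated wells as background and fit the 5-OP-RU series to response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. I will give the EC50 as a coating concentration and plot the 6-FP points alongside without fitting them. My report will say that the thawed clone recognizes plate-bound MR1 in a ligand-dependent way across the tested range.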